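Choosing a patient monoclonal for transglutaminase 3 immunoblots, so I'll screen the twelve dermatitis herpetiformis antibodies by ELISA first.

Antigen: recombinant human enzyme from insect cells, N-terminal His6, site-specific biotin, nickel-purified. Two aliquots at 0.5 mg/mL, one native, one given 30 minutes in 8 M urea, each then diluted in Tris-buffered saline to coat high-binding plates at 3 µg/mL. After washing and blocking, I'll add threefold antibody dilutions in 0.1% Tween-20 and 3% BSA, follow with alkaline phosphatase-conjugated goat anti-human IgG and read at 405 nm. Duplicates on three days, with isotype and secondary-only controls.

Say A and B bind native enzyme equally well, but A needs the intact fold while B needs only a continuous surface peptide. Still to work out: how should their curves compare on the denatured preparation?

Urea unfolds the enzyme, separating residues that form conformational epitopes while leaving continuous sequences intact. A large multidomain protein is unlikely to refold efficiently during dilution and adsorption. Could carried-over urea reduce coating and mimic epitope loss? The roughly 170-fold dilution leaves about 50 mM, too little to matter, and unfolded protein sticks well to high-binding plastic.

So A should lose most or all binding on the denatured preparation, giving a flat or much lower, right-shifted curve. B should titrate much as it does on native enzyme, with a similar plateau and midpoint. Antibodies behaving like B are the ones to take forward to immunoblots.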